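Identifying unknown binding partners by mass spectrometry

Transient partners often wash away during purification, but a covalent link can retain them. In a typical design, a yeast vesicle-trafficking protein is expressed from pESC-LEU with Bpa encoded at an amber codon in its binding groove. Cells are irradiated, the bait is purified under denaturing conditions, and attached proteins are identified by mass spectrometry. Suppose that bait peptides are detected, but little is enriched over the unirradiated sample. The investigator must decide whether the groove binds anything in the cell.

A hasty report would call the groove unoccupied, when the bait may simply contain too little Bpa. Peptides from elsewhere in the bait do not show which residue occupies the amber position, and the vector gives reason for doubt. Its LEU2 marker fragment includes the leucine tRNA gene tRNA3-Leu, reported to strongly depress Bpa incorporation. The extra tRNA might misread amber codons or hinder the engineered tRNA. Either would reduce cross-linking before the sample ever reached the spectrometer.

Begin again with the empty vector. Find the tRNA gene in the sequence itself, since maps may omit it. In pESC-LEU it begins 463 nucleotides before the LEU2 start codon. Establish that HpaI and SfoI cut only within this gene, then digest with both, purify the large fragment, and join its blunt ends. Where the sites are unsuitable, remove the gene by inverse PCR without disturbing the LEU2 promoter. Sequence across the join and verify that transformants grow on medium lacking leucine.

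Build every bait from this corrected plasmid. Exchange the galactose promoters for the bait gene under its native promoter, adding a C-terminal triple FLAG tag and a stop codon other than amber. Make single amber substitutions and retain the parent for comparison.

Before booking instrument time, blot a few baits grown with and without 0.5 mM Bpa. A strong full-length band without Bpa signals readthrough, which can also let a mutant complement. Include a site with a known partner and irradiate on ice at 365 nm, using about 54 kJ per square meter over 15 minutes. Empty partner lists become interpretable only once this control gives a product dependent on both Bpa and light. Even then, each site samples only about 3 angstroms.

The interference has been described only qualitatively, for one multicopy vector. Running the same bait on original and corrected backbones shows how much it matters locally. Other LEU2 vectors deserve inspection, although effects at low copy number are untested, and those without the gene need no change.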